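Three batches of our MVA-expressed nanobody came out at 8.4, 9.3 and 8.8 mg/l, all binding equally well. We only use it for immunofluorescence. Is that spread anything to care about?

No, that's very good consistency. Your batches average about 8.8 mg/l with a coefficient of variation of roughly 5%, which is about what the protein measurement alone can contribute. Small differences in cell density, infection and recovery could easily cover the rest, and equal binding tells you what matters for immunofluorescence.

Use them interchangeably at the same working concentration, and keep a frozen aliquot of one as a reference for future batches. I'd only investigate if the yield fell by around half, drifted steadily downwards over successive preparations, or the staining changed at the same concentration.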